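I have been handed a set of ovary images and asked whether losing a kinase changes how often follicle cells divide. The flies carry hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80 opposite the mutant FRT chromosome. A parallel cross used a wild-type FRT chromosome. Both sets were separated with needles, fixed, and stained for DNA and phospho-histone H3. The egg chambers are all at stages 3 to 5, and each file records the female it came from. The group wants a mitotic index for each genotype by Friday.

I should count the green cells as clone cells and compare mitotic indices in the usual way.

The circumstance that would make me hesitate is older tissue. With this driver, GFP can come on from stage 6 in follicle cells that still have Gal80, probably because there is too much Gal4 to repress. That is an unquantified observation, testable in matched flies without FLP, but such cells would dilute a real defect. Older chambers would therefore need a marker independent of Gal4. Mine stop at stage 5, within the window where GFP scoring is the default.

Nor am I identifying clones by a missing signal. If I were, I would have to look for false clones, since rough pipetting can strip GFP and staining from healthy-looking cells. Here the clones are positively marked and the ovarioles were separated with needles.

So the job is straightforward:

1. I will have the filenames coded so that I cannot tell which cross I am scoring.

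2. I will log each chamber's stage and outline its green patches with the phospho-histone channel hidden. Polar and stalk cells stay out of the count because they stop dividing early.

3. I will count nuclei inside each outline using the DNA channel, taking care not to count one twice in adjacent sections.

4. I will reveal the phospho-histone channel and count positive nuclei. The mitotic index is positive green cells divided by all green cells.

5. I will compare mutant clones with wild-type clones, accounting for stage and treating females as the replicates. Mitoses are infrequent, so I will keep the raw counts and use a binomial model with a random effect for female.

Friday's report will give both indices and their difference with a confidence interval, for stages 3 to 5. I need no new cross or correction.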